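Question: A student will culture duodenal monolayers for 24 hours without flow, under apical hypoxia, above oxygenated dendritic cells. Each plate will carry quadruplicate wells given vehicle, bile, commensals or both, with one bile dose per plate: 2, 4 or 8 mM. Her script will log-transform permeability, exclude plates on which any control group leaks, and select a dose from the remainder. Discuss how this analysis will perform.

Model answer: The exclusion rule assumes that cells which fail in a partial environment cannot thrive in the full one. But reduced conditions often expose sensitivities that richer ones conceal. Targocil, for example, stops staphylococcal growth in broth by blocking wall polymer export, yet much more of it can fail to stop that polymer accumulating in serum, a difference that remains unexplained.

Here the reduced conditions are the bile-only and bacteria-only controls. Because the latter appear on every plate, the script could throw out the entire experiment, healthy combined wells included, and report that no dose works. Extra replicates would not help.

In this model, fasted-state bile and commensals can each break an epithelium that survives their combination. The cause is unknown, and each new donor and consortium needs confirmation. She should therefore report the single-component wells without using them to exclude plates. Plate quality should rest on the hypoxic vehicle wells. Combined wells should be compared with those for permeability and live/dead staining, using margins drawn from replicate variation, and the script should return the passing dose nearest 4 mM.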